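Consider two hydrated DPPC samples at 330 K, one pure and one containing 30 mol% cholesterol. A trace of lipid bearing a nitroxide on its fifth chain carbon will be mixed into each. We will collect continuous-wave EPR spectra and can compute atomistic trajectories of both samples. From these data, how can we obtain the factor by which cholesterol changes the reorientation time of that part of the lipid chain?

The spectrum arises from nitroxide reorientation, so start with its unit axis u, along the cross product of its N–C bonds. Orientational memory is C(t) = ⟨P2(u(0)·u(t))⟩, averaged over molecules and time origins, with P2(x) = (3x² − 1)/2.

Memory starts at one and, because the bilayer restricts orientation, falls to a plateau S², where S is the order. Allowing two decays gives

C(t) = (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)] + S².

Subtracting the plateau, dividing by 1 − S² and integrating gives τ = wτ1 + (1 − w)τ2. Order and time are thus distinct, although both broaden spectra.

Nothing here ties τ to the host, whose matching axis is the cross product of carbon 5's C–H bonds. Indeed, in simulated fluid DPPC, cholesterol roughly doubles the nitroxide's τ, while strongly raising the host's S and barely altering its τ. Laboratories differ on this, so check by fitting both axes in both samples, running until each curve plateaus.

Form R = τ(with cholesterol)/τ(without) for each axis, with errors from independent runs. Substitute the probe's R for the host's only if they agree within small errors.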